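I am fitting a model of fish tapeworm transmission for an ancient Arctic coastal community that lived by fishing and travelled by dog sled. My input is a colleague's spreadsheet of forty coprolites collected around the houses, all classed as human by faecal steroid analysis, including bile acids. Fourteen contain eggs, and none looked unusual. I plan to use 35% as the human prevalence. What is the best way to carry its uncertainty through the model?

Establish whose faeces these are first, since no sampling interval will correct for counting sled dogs as people. Normal-looking specimens with human steroids can be rich in dog DNA, and no dependable error rate exists to put in your model. Have all forty interiors shotgun sequenced, including the egg-free ones. Compare dog with human reads, checking for ancient damage and using blanks and sediment as controls. Set aside dog-dominated specimens as possibly canine and failures as unconfirmed. Then recalculate the egg-positive fraction and its binomial interval from those where DNA and steroids both indicate humans.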